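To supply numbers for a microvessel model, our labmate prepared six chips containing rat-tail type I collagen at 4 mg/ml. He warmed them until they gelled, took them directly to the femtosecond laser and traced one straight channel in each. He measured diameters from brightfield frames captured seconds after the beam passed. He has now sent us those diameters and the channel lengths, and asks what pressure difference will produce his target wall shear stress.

These diameters cannot support a pressure setting. For a cylindrical channel, the pressure difference is 4τL/d, where τ is wall shear stress, L is length and d is the open diameter. His frames probably show the width of a gas bubble. In collagen written directly after gelation, the lumen closes as the bubble collapses, so there may be no channel left to pressurise.

He should remake the chips on surfaces treated with aminosilane and then glutaraldehyde. Above all, he should let the hydrated gels age for approximately 24 hours between setting and writing. The laser dose must be calibrated at the channel depth in equally old collagen.

After writing, he should watch until no gas remains, allowing as much as two hours. Confocal reflectance will then give usable cross-sections, and 0.5 µm fluorescent beads will show which channels are continuous. Only those belong in the calculation.

Why ageing helps is unproven, and the timing is only loosely established. He can refine it by applying the same pattern and bead test to gels of different ages.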